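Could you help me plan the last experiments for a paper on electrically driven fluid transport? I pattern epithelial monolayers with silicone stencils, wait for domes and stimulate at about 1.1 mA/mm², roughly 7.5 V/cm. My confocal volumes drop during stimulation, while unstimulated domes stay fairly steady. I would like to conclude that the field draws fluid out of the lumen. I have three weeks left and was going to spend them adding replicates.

Spend those weeks repeating the experiment with the monolayer held still, because your conclusion may reverse. At that field, epithelia migrate collectively, probably compromising the seal around each dome. With migration stalled, expect your domes to fill. Transport appears to run toward the lumen whichever cell surface faces it.

Use the first week to find the dose. Expose flat sheets to your field with a range of LY294002 concentrations around 25 µM. You want just enough PI3K inhibition for zero velocity along the field. Around 50 µM, cells may travel the opposite way. Blebbistatin is no shortcut, since a relaxed wall can swell up to about half again as much.

In the second week, collect the data. Lift your stencils off first, because they can take up the compound. Give an hour of pretreatment and perfuse at that concentration throughout. Cross field or sham with drug or vehicle. Image an hour of baseline, four hours of exposure and three of recovery, taking 1 µm sections at least every ten minutes. Leave plenty of surrounding monolayer in the frame.

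In the third week, analyze motion before volume. Some treated patches may still crawl, so measure velocity around every dome. Have a colleague who hasn't seen the volumes define a cutoff from the shams for all four groups. Only domes that pass belong in your transport estimate, although you should show the rest separately. Normalize each to its baseline and compare with drug-treated shams.

Make volume change against local speed your central figure. It should show swelling at low speeds and collapse at higher ones. Add a run with ouabain or bumetanide to test whether swelling depends on ion transport. Keep your original conclusion only if deflation survives the exclusion of movement and leaks.

Finally, claim direction alone. Support comes from a single cell line and inhibitor, and that inhibitor might influence transport.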